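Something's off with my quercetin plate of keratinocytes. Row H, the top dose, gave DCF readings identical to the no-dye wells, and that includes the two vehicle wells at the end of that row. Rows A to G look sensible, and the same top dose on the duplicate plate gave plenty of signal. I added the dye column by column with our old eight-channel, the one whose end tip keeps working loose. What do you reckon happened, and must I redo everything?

Row H almost certainly got no dye. When you load column by column, the same tip serves that whole row, and your loose end tip fits perfectly. The blank vehicle wells and healthy duplicate signal rule out quercetin as the cause.

You needn't redo everything. Exclude all of row H, record why, and keep A to G, normalised to their own vehicle wells. Use the duplicate for the top dose, normalised to that plate's controls. If you're left short of replicates, repeat just that dose with vehicle and no-dye wells.

Before then, borrow another pipette or have that channel's cone or seal fixed. Dispensing coloured water should reveal the fault, and a glance at all eight tips after each draw will catch it next time.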